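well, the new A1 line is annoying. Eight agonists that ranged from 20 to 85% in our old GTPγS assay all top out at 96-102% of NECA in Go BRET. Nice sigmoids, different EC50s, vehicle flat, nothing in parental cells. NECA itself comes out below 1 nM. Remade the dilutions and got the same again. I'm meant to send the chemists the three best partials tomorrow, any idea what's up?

Your new line most likely has a large receptor reserve. With high A1 expression and efficient Go coupling, even weak agonists can activate the whole sensor pool. Subnanomolar NECA fits that, and your controls and fresh dilutions argue against an artefact. Go BRET doesn't saturate in every system, so check with the pilot below. These maxima can't rank the partials, and EC50 alone can't either, because it mixes affinity with efficacy.

For tomorrow, choose from the GTPγS data and call the ranking provisional. Unless the project has a different target, I'd take three with reproducible maxima around 30 to 60%, using potency and selectivity to break ties. If you have Ki values measured under comparable conditions, Ki divided by BRET EC50 is a useful cross-check, with smaller ratios suggesting lower efficacy.

To get the separation back, these are the options I'd consider:

- If you have the irreversible A1 antagonist FSCPX, you could try it today. Pretreat with roughly 10 nM to 1 µM for 30 minutes, wash thoroughly and rerun the curves. Choose a condition where NECA's maximum just starts to fall. A reversible antagonist such as DPCPX will mainly shift the curves, so it won't substitute.

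- For a lasting fix, lower receptor expression. Transfect parental cells across a hundredfold range of A1 DNA, keeping sensor and total DNA constant, or choose a lower-expressing clone.

- If you need to keep high expression, try mini-G recruitment, which has little amplification, although it needs suitable tagged constructs. Swapping Go for Gi1 in your sensor may also help, if it couples less efficiently in your cells. Otherwise, keep GTPγS on the old membranes for efficacy.

Pilot with just NECA and your former 20% and 85% compounds. The weakest should lose its maximum first, which would confirm the explanation. Then keep a weak partial on every plate to catch expression drift. If it matches NECA's maximum, that plate can't rank efficacy.

Tell the chemists that all eight look full in what is probably a highly amplified assay, and that you selected these three on GTPγS efficacy. That is useful for them to know, since these compounds could also act as full agonists in tissues with a large A1 reserve.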